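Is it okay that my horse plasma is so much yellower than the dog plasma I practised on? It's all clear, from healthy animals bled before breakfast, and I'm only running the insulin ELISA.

Yes, that's normal. Horse plasma is naturally yellower than dog plasma because horses have higher circulating bilirubin, and carotenoids from grass and hay add some colour. Bilirubin also rises when horses go without food, so bleeding before breakfast can deepen it a little. Clear yellow plasma from healthy horses won't trouble an insulin ELISA, since the sample is washed away before the colour is developed and read.

Go ahead and run it as the kit directs. If you're storing any, freeze it in small aliquots so that repeats don't need another thaw of the whole tube.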